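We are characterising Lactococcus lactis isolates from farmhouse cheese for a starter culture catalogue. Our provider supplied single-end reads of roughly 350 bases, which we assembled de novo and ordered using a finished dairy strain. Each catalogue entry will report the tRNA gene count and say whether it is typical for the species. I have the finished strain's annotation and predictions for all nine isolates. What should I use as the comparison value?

Your counts come from whatever sequence survives assembly and ordering. Contigs break at repeats longer than a read, and those loci often vanish completely, regardless of coverage, although the cells retain them.

Take the finished strain's total and subtract every tRNA in rRNA operons or repetitive tandem arrays of roughly 350 bases or more, retaining no copies. Compare your drafts with that approximate figure. E. coli K-12 loses about half this way, but your fraction may differ, so calibrate with trusted Lactococcus drafts processed identically. Label catalogue values as genes recovered.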